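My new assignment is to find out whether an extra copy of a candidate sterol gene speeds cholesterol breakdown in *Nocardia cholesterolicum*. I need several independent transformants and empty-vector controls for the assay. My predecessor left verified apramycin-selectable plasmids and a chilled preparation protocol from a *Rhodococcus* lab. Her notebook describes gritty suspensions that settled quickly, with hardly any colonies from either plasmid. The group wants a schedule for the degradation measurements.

The usual response would be to keep everything colder and vary the pulse, but cold may be the trouble. Gritty, settling cells suggest clumps, which probably hinder DNA access and even pulsing. Failure with the empty vector also points away from the gene. A relative's protocol is no guarantee, and this species can disperse and transform much better after room-temperature washes. My assay depends on sorting that out.

I will seed 100 mL of brain heart infusion, containing 1% glycine and 0.25% Tween 80, with 1 mL of overnight culture. After growth at 30 °C and 200 rpm to roughly OD600 1.2, it goes straight into the centrifuge, uniced, for 10 minutes at 2,400 × g and 15 °C.

The crucial change comes next. I will wash three times with room-temperature deionized water and once with room-temperature 10% glycerol, keeping that spin speed and duration. Using 50 mL per wash seems reasonable. I will watch every resuspension for stubborn clumps. Only the final suspension, in 0.75 mL of 10% glycerol, goes on ice, and I will use it at once because freezing is unvalidated.

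For each plasmid, I will combine 5–6 µg with 40 µL of cells and pulse in a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω. Recovery takes two hours at 30 °C in 400 µL of brain heart infusion. Selection on 50 µg/mL apramycin takes three to five days. My no-DNA control must stay empty, and clones need PCR confirmation, with negatives retested.

Evidence for the change is thin, so I cannot promise a particular gain. If yields stay poor, I will compare wash temperatures on split cultures at matched density and final chilling, scoring clumps and colonies per microgram plated before touching the pulse. I will budget for modest yields and book the cholesterol assays once both sets of clones are confirmed.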